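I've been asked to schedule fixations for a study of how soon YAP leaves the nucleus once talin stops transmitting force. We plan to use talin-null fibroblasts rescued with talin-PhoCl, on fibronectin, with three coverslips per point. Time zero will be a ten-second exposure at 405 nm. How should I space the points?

My clock starts at a command, while the biology starts at a physical separation. Any lag between the two gets charged to the process downstream, and if separation fails, that process seems not to respond.

So I could end up calling YAP slow or indifferent with talin still bearing load. I can't count on tension to hurry things: in talin, PhoCl and PhoCl2c both fail to collapse cells under prolonged light near 1,000 mW/cm². Nobody knows why.

The construct must change before I schedule anything. I'll split talin after residue 447 and bridge it with AsLOV2-Zdk2, which carries such loads for minutes in the dark. V416L rebinds slowly and disrupts most reliably. Using repeated 458 nm pulses near 3 mW/cm², I'll first film the labelled rod leaving the head, expecting collapse within tens of seconds. That separation becomes time zero, with pilot fixations at 5, 15, 30 and 60 minutes under continued pulsing.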